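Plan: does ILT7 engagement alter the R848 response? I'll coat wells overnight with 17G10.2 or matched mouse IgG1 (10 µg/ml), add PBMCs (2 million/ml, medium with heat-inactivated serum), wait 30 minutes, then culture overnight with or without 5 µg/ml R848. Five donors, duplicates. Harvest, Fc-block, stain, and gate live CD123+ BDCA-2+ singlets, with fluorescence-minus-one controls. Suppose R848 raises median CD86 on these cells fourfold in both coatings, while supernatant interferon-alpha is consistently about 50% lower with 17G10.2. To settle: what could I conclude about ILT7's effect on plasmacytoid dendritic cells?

The obvious reading is that ILT7 engagement dampens R848-induced interferon-alpha production by plasmacytoid dendritic cells (pDCs) while sparing CD86 induction. These cells make most of the interferon-alpha in R848-stimulated PBMCs, and ILT7 is essentially restricted to them, so the effect can reasonably be assigned to them even in a mixed culture.

Could the coating simply be removing the producers? It would have to eliminate roughly half of them, and do so early, because much of the interferon is released in the first several hours. There is no good route to that here. Heat inactivation disables serum complement, mouse IgG1 recruits human NK cells poorly, and antibody stuck to plastic is badly placed to opsonize a cell. Cross-linking ILT7 signals through the FcεRIγ chain, which restrains TLR responses and is not a recognized trigger of rapid death. Any pDCs held on the plastic might be missed at harvest, but they would still have secreted into the supernatant. Dead cells are excluded from the CD86 measurement, and the unchanged fourfold response argues against the recovered cells being generally sick.

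The straightforward reading holds. Relative to matched IgG1, ILT7 cross-linking roughly halves the pDC interferon-alpha response to R848 across these five donors, with no detectable change in the fold induction of CD86. At this dose and time point, ILT7 acts as a selective brake on interferon output.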